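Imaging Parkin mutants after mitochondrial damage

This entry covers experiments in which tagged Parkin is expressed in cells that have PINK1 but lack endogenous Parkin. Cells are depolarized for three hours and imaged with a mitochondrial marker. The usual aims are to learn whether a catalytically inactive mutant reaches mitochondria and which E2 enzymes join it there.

1. Look up the tag's oligomeric state first, because it can reverse the result. C431A cannot amplify its docking sites and recruits poorly with GFP or HA, yet dimeric GST or oligomeric Ash lets it accumulate on existing phospho-ubiquitin.
2. Use a small or monomeric tag to ask whether catalysis is required, since self-association bypasses that requirement.
3. Run wild type and mutant with both tag types, because wild type translocates either way.
4. Add A320R to the rescued mutant. Disrupting phospho-ubiquitin binding should abolish its recruitment.
5. Include vehicle and score over 100 cells in each of three experiments to capture variation.
6. To find partners, coexpress Ash-C431A with an E2 fused to tetrameric Azami-Green. Multivalency traps brief contacts that GFP fusions can miss. Retain the E2's catalytic cysteine, since loaded ubiquitin stabilizes binding.
7. Check foci against untreated cells, Azami-Green alone and UBE2L3 F63R, then test ubiquitination separately, because foci show only binding.
8. Test kinetics and mitophagy independently, since the evidence for rescue comes from overexpression in one cell line.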